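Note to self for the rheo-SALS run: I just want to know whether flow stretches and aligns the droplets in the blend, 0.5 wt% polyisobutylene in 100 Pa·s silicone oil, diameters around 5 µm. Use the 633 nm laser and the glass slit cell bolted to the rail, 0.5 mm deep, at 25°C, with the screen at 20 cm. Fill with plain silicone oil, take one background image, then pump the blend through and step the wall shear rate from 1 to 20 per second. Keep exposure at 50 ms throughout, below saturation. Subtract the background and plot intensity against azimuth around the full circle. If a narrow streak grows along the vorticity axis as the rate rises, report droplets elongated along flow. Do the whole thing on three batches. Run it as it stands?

Your rates first need to be high enough to deform these droplets. Taking a typical interfacial tension of 3 mN/m, a 2.5 µm radius in 100 Pa·s oil gives a wall capillary number of about 0.08 at 1 per second and 1.7 at 20. That runs from nearly round to strongly stretched, unless your polyisobutylene is far more viscous than the oil. Droplets near the midplane see little shear, but they add a round pattern without erasing the streak.

The geometry also works. With the beam crossing the slit depth, you see the plane of flow and vorticity, and an object long along flow scatters in a pattern long along vorticity. A 5 µm droplet puts its central lobe within about 9 degrees, roughly 3 cm from the beam on your screen, which is easy to record.

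Could something else make that streak? Slit edges and scratches can, but the cell is bolted down and the exposure is fixed and unsaturated, so their contribution should subtract out and would not grow with rate. Plain silicone oil scatters very little even when flowing, so one background is reasonable. Some multiple scattering is possible over 0.5 mm, but it would blur the anisotropy rather than create it. Coalescence and droplet strings are unlikely at 0.5 wt% in a gap a hundred diameters deep. Breakup at the top rates could change the sizes, but droplets stretch before they break, and you aren't reporting sizes.

Yes, run it as it stands. I'm confident that a vorticity streak growing with rate in all three batches would support reporting droplets elongated and aligned along flow.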